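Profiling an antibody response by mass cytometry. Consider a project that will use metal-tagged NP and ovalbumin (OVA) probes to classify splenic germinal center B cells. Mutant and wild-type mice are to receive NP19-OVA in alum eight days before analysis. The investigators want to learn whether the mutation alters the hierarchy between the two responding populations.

A hierarchy is best measured when both populations are abundant. NP19-OVA holds OVA binders below about 2% of germinal center B cells, probably by giving NP binders an avidity advantage. A mutation that steepens the hierarchy can then go unnoticed, however detailed the panel.

Reducing hapten density restores the contest. NP9-OVA favors NP while retaining many OVA binders, whereas NP3-OVA favors OVA. A mutant NP-to-OVA ratio above wild type with NP9 and below it with NP3 supports heightened dominance. The project should therefore use these two conjugates and measure both specificities.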